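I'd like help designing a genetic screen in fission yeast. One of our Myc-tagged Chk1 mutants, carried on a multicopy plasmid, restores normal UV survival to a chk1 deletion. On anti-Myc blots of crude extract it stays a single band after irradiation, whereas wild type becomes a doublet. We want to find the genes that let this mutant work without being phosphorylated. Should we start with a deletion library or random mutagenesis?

Start by testing the premise, because there may be no bypass to find. Multicopy expression reduces the fraction of Chk1 that shifts, and a mutation can take it below detection while wild type still forms a doublet. Weak phosphorylation can accompany normal survival, so your rescue is a reason to doubt the blot's sensitivity.

Collect the mutant, wild type, S345A and vector strains untreated and after 100 J/m² of UV, allowing enough recovery for a strong wild-type response. Make cold extracts with phosphatase and protease inhibitors. Immunoprecipitate Myc from 10 mg of each, and probe equal portions for phospho-S345 and Myc.

If damage reproducibly induces even a faint phospho-specific band, the mutant is phosphorylated and the screen loses its rationale. If there is no band, require comparable Chk1 recovery, a positive wild type and blank negative controls before concluding that S345 phosphorylation is undetectable. That still says nothing about other sites. Then integrate the allele and retest survival before choosing a screen, since a mutant that works in many copies can fail in one.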